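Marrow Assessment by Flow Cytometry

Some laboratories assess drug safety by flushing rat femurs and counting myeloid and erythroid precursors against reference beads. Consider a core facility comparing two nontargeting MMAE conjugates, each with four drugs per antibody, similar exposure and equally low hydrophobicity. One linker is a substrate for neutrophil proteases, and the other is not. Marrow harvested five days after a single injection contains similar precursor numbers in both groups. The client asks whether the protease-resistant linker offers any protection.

A cytometer cannot detect injury that has yet to develop. Early precursor loss appears to depend chiefly on hydrophobicity, while the cost of protease susceptibility seems to emerge with repeated exposure. Acquiring more events or adding markers will therefore leave the client's question open.

Move the harvest to day 29, after intravenous doses of 10 mg/kg on days 1, 8, 15 and 22. Allow five or six animals for each conjugate and for vehicle. Because flushing is terminal, follow the intervening weeks through blood neutrophils and reticulocytes, sampling before the second and fourth doses and at termination. Flush one femur, and fix the other with the sternum for grading of both lineages.

Judge protection by the late difference between conjugates. It is supported when counts begin together, then fall further with the susceptible linker, and the sections agree. Severe depletion in both groups calls for a lower dose. This separation of early and late mechanisms remains provisional, and the serial blood samples show whether it holds for the pair in hand.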